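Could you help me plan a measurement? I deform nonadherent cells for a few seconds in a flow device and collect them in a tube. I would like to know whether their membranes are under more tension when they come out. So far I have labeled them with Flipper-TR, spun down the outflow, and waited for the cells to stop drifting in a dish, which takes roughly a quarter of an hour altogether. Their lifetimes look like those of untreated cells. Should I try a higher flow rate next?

Change the timing first, because fifteen minutes may be enough for complete recovery. Let the cells run straight into fixative. Although the probe responds reversibly, its lifetime differences can persist after paraformaldehyde treatment.

Label the living cells with 1 µM Flipper-TR for 40 minutes at 37 °C before loading the device. Collect the outflow in short fractions into paraformaldehyde at a final 4%, leave it for 15 minutes at room temperature, and rinse twice. Do the same with undeformed cells and with outflow rested for ten minutes. Also fix labeled cells in full-strength and half-strength phosphate-buffered saline, catching the latter while swollen.

Settle everything on poly-L-lysine glass and image cell equators at a consistent interval after fixation. Fit two exponentials and keep the lifetime contributing most photons. A transient rise in tension should appear as a higher value in the immediate sample that fades with rest.

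This approach has little validation across cell types, so trust a negative result only if your swollen control reads higher than its partner. Report relative changes among fixed samples only.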